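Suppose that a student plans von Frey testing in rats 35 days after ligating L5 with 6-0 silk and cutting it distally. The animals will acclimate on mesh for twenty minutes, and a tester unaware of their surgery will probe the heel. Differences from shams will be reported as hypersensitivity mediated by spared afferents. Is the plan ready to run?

Observer bias is the familiar objection, but the tester is blinded. The weak point is that the interpretation relies on anatomy last seen five weeks earlier. Peripheral axons regenerate, and an obstacle that stays in place need not stay effective. If L5 fibers have returned to the heel, the student will count their input as spared and overstate the role of intact nerves.

The plan therefore needs amending. Rat L5 axons can emerge just proximal to the suture and rejoin the sciatic nerve through an initially translucent strand. Conduction returns by two weeks, and paw innervation by three to four. Whether these fibers drive withdrawal is unknown, and thresholds cannot tell.

The student should use one consistent site in L4 territory, remembering that dermatomes overlap, and add a first-week session, before regrowth can arrive. The day 35 report should say that both populations may carry the signal, unless terminal recordings across most of the L5 dorsal root show no response to sciatic or skin stimulation.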